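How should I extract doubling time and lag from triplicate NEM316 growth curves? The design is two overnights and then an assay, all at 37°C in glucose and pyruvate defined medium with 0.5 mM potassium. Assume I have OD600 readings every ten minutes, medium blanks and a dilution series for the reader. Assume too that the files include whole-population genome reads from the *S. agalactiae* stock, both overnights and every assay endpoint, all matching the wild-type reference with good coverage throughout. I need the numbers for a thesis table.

Your population reads match the wild type right through to the assay endpoints, and that settles whose growth you are measuring. Serial culture of NEM316 in this kind of medium can enrich mutants of *fabT*, which encodes the fatty acid synthesis repressor, within three overnights. That matters when someone assumes an adapted culture still matches its stock, or sequences just one colony. Your data cover the whole populations in the very cultures you measure, so go ahead with the ordinary analysis.

1. Subtract the medium blank from each reading, so that the values reflect cells alone.

2. Use your dilution series to find the range in which OD is proportional to cell density. Leave readings above that range, and those barely distinguishable from the blank, out of the fit.

3. Plot the natural logarithm of corrected OD against time in hours, keeping the three cultures separate.

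4. Select the straight stretch after growth has begun and before it slows. Apply the same selection rule to every curve.

5. Fit ln(OD) = a + μt over that stretch. The slope μ is the specific growth rate per hour, and a is the intercept.

6. Calculate doubling time as ln(2)/μ. Multiply by 60 if you want minutes.

7. Calculate lag as [ln(starting OD) − a]/μ, using the blank-corrected starting density. This is the time at which the fitted line crosses the level of the inoculum.

8. Take the mean and standard deviation of each quantity across the three cultures. If you read several wells per culture, average their estimates first so that each culture counts once.

In the legend, give the medium, temperature, fitting range and two precultures, since lag depends on the history of the inoculum. Then enter the results in your table as the doubling time and lag of wild-type NEM316 under those conditions.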